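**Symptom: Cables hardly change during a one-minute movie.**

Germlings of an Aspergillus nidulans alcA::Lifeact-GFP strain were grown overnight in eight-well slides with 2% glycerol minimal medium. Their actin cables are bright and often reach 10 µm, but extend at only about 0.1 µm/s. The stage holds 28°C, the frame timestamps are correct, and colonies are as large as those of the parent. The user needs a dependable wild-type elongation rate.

Replace the glycerol with 2% threonine plus 0.01% glucose, regrow overnight at 28°C, and film in the same medium. Even without an inducer, alcA on glycerol makes enough Lifeact to stabilize cables and slow them about sixfold, while colonies look normal. Threonine induces the promoter, but the trace of glucose holds its output below the glycerol level. Expect fainter, trackable cables of 2–5 µm growing at roughly 0.4–0.6 µm/s. This recipe is not widely tested, so check your new movies and raise the glucose slightly if cables remain long and sluggish.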